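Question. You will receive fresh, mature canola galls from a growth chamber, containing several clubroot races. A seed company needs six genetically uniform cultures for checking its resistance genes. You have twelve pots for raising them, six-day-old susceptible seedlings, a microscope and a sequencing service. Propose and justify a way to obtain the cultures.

Model answer. The mixture is already divided into tiny sealed units. Where each unit is stocked by few ancestors, taking one whole can provide many founders with little variation. Here the units are root cells, probably each ruled by one genotype. Overlooking them and inoculating single spores would typically yield fewer than two cultures from twelve pots.

All the spores from one intact, washed cell usually establish a nearly pure culture. I would therefore loosen the tissue with cellulase and pectolyase, select twelve undamaged single cells, and pass each through clean water until no stray spores remained. I would break each gently with beads over about 12 minutes and inoculate one pot. Because exceptions occur, I would sequence every culture alongside its parent at 40× or more, and supply only those with mixed calls at about 1% of SNPs or less.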